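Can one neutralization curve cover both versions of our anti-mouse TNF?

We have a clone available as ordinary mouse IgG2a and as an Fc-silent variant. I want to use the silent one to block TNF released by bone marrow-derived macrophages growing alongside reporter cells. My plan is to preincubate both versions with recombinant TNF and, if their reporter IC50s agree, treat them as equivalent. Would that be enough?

Matching curves could lead you to call the antibodies equivalent when they differ in your actual culture. Against IL-23, wild-type and silenced antibodies match when premixed with cytokine, yet the wild type is roughly tenfold more potent when CD64-positive THP-1 producers share the well. Mouse TNF may or may not follow suit, but your macrophages carry Fcγ receptors, which is reason enough to check.

Titrate both versions in the macrophage-reporter culture and, separately, premixed with macrophage-conditioned medium. Use one reporter line throughout, put the pair on the same plate, and add an isotype control. Read the co-culture when the signal without antibody peaks. Extend the dilutions until you see both plateaus, since either antibody's IC50 could move from its premix value.

Then calculate the silent IC50 divided by the IgG2a IC50 for each assay. If both ratios are near one, keep preincubation as your routine test. If only the co-culture ratio is raised, judge the silent antibody there and take its working concentration from that curve.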